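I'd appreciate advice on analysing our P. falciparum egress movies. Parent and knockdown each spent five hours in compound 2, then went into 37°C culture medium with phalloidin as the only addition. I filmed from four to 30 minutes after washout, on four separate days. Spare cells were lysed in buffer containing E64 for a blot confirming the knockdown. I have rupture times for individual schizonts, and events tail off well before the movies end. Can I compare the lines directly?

Your E64 was in the lysis buffer, so it never touched the cells you filmed. It becomes a concern when live schizonts sit in it after washout, where it can roughly double the wait for vacuole rupture and poration and may obscure differences between lines. Your timings were taken without it, so go ahead with the direct comparison.

1. Express every event as time since washout.
2. Retain cells that had burst by the opening frame, entering them as four minutes or earlier. Dropping them would make a fast line seem slower.
3. Plot cumulative rupture for each line and day, and state the proportion left intact.
4. Calculate the difference in median rupture time for each day, then report the average difference and its uncertainty, using days as replicates.
5. Wherever phalloidin entry fell between frames, treat host rupture as the latest it could have happened.

These data need no correction or repeat. The E64 delay is not seen consistently across laboratories, so check it in a parallel chamber if you ever image with the drug.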